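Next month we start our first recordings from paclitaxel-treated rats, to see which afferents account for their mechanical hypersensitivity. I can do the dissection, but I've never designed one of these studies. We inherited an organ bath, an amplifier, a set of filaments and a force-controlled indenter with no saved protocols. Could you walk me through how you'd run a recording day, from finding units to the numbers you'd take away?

Plan on one rat a day, with one fixed protocol and someone else coding paclitaxel and vehicle animals. Confirm hypersensitivity beforehand and record near its peak, commonly two to four weeks after starting four alternate-day 2 mg/kg doses. I'd use plantar skin with the tibial nerve to match the behavioral test site. This month, calibrate the indenter and filaments on a balance, check that you have an electrical stimulator, and practice on naive tissue.

On the day, superfuse with oxygenated synthetic interstitial fluid at 32°C and pH 7.4, and let the skin settle for 30 minutes. Tease filaments under oil and search with a blunt glass rod until you have one distinct waveform. Take every clean unit to avoid favoring lively ones. Stimulate the field electrically for conduction velocity. In rats, C fibers run below about 2 m/s and Aβ above roughly 12 to 14 m/s, with Aδ between.

Let the unit rest, record two minutes of spontaneous activity, and find its von Frey threshold. Center a roughly 1 mm probe on the best spot and run a continuous ramp. Use the force at the first evoked spike as your main threshold measure, because neighboring von Frey filaments differ about twofold and can hide a real drop. Pilot 0 to 100 mN over 10 seconds, adjust for your rats, then keep rate and tip identical across groups. Rapidly adapting units may need faster ramps.

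Then give 10 second steps at about 5, 10, 20, 50, 100, 200 and 300 mN. Leave one to two minutes between steps and keep recording to catch afterdischarge. Search gently and choose well-separated fields, because repeated prodding changes nociceptor responses. Four to eight units is a good day.

For each fiber, take away conduction velocity, adaptation class, spontaneous rate, ramp and von Frey thresholds (kept separate), spikes per step split into onset and hold, and afterdischarge. Make the force-response curve your primary outcome, since firing can rise without threshold moving. Call threshold unchanged only if the confidence interval on the ramp difference excludes a meaningful shift. Save raw voltage and force together, and check that sorting retains burst spikes.

Start with about eight rats per group, aiming for 15 to 20 fibers per priority class, and compare within classes using a mixed model with fibers nested in rats. If the endings look normal, consider in vivo dorsal root recording, since this preparation omits activity arising in the ganglion.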